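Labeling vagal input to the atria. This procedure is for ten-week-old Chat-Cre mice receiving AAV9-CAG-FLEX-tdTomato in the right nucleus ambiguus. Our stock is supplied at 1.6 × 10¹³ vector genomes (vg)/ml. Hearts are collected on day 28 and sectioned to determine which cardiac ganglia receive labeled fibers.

1. Mix 1 µl of stock with 9 µl of cold sterile PBS, giving 1.6 × 10¹² vg/ml. Concentrated AAV here can reportedly cause sudden toxicity after two to three weeks, before collection.
2. Inject 50 nl at each of three sites, 300 µm apart rostrocaudally, because cardiac neurons are scattered.
3. Pilot each lot through day 28, since no safe threshold is established. Check weight, breathing and activity daily against preset humane endpoints, even after good recovery.
4. Immunostain for tdTomato, which reveals faint axons without extra virus.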